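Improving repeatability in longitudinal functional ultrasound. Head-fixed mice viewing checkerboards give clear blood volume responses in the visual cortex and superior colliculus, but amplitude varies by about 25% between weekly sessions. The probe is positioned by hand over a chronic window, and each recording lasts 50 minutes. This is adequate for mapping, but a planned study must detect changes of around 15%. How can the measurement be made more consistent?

Start by eliminating hand positioning, the likeliest source of variation. The imaging plane is only about 400 µm thick, so small offsets sample different vessels.

1. Dock the probe to the headplate with a keyed holder or motorized stage. Match each session to a reference angiogram within about 100 µm, or acquire several planes and register afterward.
2. Control arousal with consistent habituation, handler and time of day. Track pupil size and movement, and exclude trials by preset rules. If responses fade over 50 minutes, analyze a fixed early period.
3. Standardize coupling and stimulation. Use degassed gel, allow ten minutes to settle, and fix acquisition settings, screen position and luminance. Track baseline Doppler signal for window deterioration.
4. Measure percent change from local baseline in fixed ROIs, since reselecting active pixels weekly adds variability.

To identify the main source, record three short runs in a few mice, remounting the probe only before the third. Disagreement between the first two reflects state or trial noise, while extra disagreement in the third implicates positioning.

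Your target is realistic for a group. If 25% is the within-mouse standard deviation per session, detecting a 15% paired change with 80% power takes about 45 mice. Reducing it to 15% and averaging two sessions per time point brings that to about ten. Comparing against a control group requires more.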